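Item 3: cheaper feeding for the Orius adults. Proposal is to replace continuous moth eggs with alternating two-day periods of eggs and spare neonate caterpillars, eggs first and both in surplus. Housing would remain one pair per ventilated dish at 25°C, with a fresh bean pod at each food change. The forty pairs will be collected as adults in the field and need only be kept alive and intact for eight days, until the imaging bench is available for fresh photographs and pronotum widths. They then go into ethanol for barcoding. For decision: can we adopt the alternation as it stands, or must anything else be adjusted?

Over eight days, the bugs would receive eggs on days one, two, five and six, and caterpillars on the remaining four. Compared with continuous eggs, this changes nutrition, prey mobility and the last meal before preservation. Each matters only if it affects survival, physical condition, pronotum width or the barcode.

Nutritional differences could alter fecundity or abdominal fullness, but neither is being measured. These insects arrive as adults, with no further moult, so the width of the hardened pronotum is already fixed. Any modest shortfall on caterpillars would also last only two days at a stretch, after a period of surplus eggs.

Unlike eggs, caterpillars move, grow and may spin silk or defend themselves. Large larvae could pose a risk to so small a predator, but neonates are ordinary prey for Orius, and replacement after two days at 25°C leaves them little time to outgrow it. They may nibble the bean pod, yet that moisture source is renewed at every change. Harder-to-catch food could encourage one adult to attack the other if prey were scarce. Surplus feeding and only two adults per dish leave little reason to expect more of this than on eggs, and starting with eggs gives newly collected animals an easy first meal.

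The final meal will be caterpillar, so some prey DNA may enter the ethanol inside the gut. Moth eggs also contain lepidopteran DNA, however, and field-collected predators are never guaranteed to be free of prey. The amount may differ, but routine barcoding from a leg avoids the gut, and even a whole-body extract is dominated by the predator's own tissue. A stray moth sequence could not be mistaken for an Orius species. Photographs are taken before preservation under either diet, so their quality is unaffected by that step.

None of these differences materially threatens what the forty pairs are being kept for. The alternation can be adopted as it stands.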